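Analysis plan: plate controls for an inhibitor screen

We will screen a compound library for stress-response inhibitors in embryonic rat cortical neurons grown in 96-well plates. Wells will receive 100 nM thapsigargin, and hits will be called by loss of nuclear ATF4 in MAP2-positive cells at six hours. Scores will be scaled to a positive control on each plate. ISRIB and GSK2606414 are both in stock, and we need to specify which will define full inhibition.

The positive control will be the PERK inhibitor GSK2606414 at 2 µM, because it strongly suppresses ATF4 in these neurons. Under the same stress, 500 nM ISRIB leaves ATF4 almost fully induced, although both drugs restore translation partly and about equally. Scaling to ISRIB would leave almost no assay window and make sound plates look faulty.

Each well will be scored as percent inhibition = 100 × (S − X) / (S − P). Here S, X and P are mean neuronal nuclear ATF4 with thapsigargin alone, with the test compound added, and with GSK2606414 added.

Because the neuronal response to ISRIB varies among laboratories, a pilot plate will compare vehicle, thapsigargin, and thapsigargin with each drug. We will stain one set of wells for ATF4 and measure translation in sister wells by homopropargylglycine incorporation.

An ATF4 screen could miss compounds that behave like ISRIB. Compounds without an ATF4 effect will therefore be reported as not lowering ATF4, and will go through the translation assay before any is called inactive.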